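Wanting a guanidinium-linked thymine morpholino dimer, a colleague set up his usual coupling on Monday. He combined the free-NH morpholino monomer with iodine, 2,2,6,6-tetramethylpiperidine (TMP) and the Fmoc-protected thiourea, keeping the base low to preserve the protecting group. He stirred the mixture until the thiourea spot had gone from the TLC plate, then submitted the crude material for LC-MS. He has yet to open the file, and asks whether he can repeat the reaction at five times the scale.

He should change the base before scaling up. The vanished spot shows that the thiourea reacted, but does not show what captured the resulting carbodiimide. TMP is itself a secondary amine and, for all its hindrance, rivals a morpholino NH. Its adducts are the principal side products to expect, and holding the base low does not eliminate them.

In his LC-MS file, he should look for the adduct at a neutral mass 107.16 Da above the thiourea. The dimer lies 33.99 Da below the sum of the two monomers.

For the repeat, he should substitute N-ethylmorpholine and stop rationing base. This mild tertiary amine makes no lasting adduct, and a large excess gives more dimer with Fmoc retained. A sensible start is 0.11 mmol of amine in 2–4 mL of dry dichloromethane, followed in order by 0.12 mmol of iodine, 1–2 mmol of N-ethylmorpholine and 0.10 mmol of thiourea, at room temperature. Those amounts are provisional, so he should try about 5, 10 and 20 equivalents and scale up where the yield flattens.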